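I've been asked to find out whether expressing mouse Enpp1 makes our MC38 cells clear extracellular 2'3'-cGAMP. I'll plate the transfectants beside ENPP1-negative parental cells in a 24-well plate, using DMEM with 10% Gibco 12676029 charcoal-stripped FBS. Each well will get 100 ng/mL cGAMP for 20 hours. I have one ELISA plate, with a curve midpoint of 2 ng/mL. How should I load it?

If I rushed and assumed serum destroys cGAMP, I'd underdilute the parental samples and overshoot the curve. In this medium, cGAMP survives overnight on ENPP1-negative MC38, while active ENPP1 degrades it. I'll check our lot first in replicate cell-free, inhibitor-free wells, with and without serum, comparing 20 hours with time zero. If neither drops beyond replicate scatter, I'll use it without a protective inhibitor, which would block the activity I'm measuring. I'll start parental samples at 100/2, or 1:50, and load transfectants at both 1:50 and 1:5.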